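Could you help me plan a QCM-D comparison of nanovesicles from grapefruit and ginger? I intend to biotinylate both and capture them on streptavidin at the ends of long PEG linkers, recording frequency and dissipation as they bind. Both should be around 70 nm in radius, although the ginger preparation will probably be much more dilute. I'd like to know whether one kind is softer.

Build the comparison around one frequency shift that both preparations reach. In tethered liposomes and exosomes, ΔD/|Δf| climbs about 40% for each tenfold fall in |Δf|. Endpoint ratios therefore reflect the amount bound, and linear extrapolations to zero depend on the range fitted. That isn't established for your plant vesicles, but the precaution costs little, and dilute ginger could otherwise look softer just by binding less.

1. Confirm that the sizes match, since size also affects the ratio.
2. Keep the linker, buffer, overtone and frequency normalization identical.
3. Zero both signals after the streptavidin rinse, just before the vesicles arrive, because offsets distort small readings.
4. Run ginger first, and select a |Δf| within its range and comfortably above noise.
5. Run grapefruit past that value, and take ΔD/|Δf| from each curve at the crossing.

If the ratios differ by more than repeat runs do, treat the vesicles with the higher value as the likely softer ones. If they agree, report no detectable difference, whatever the endpoints show.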